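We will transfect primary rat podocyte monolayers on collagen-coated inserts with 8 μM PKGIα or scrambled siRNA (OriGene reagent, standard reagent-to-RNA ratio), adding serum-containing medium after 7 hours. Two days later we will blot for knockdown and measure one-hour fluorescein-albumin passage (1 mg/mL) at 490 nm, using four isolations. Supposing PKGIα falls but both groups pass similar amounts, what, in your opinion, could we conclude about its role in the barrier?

Your scrambled control shares the transfection stress, which would normally let that stress cancel. However, 8 μM siRNA is roughly 100 to 800 times the usual 10–80 nM, and a standard ratio scales the reagent up equally. Seven hours of that without serum is likely to kill or detach many primary podocytes, which divide too little to close the gaps in two days.

Equal damage doesn't cancel in a permeability assay. Once albumin passes mainly through bare patches, both groups approach the rate of the coated insert, and any contribution from PKGIα is swamped. Your blot could still show knockdown, because it samples only the cells left attached.

Similar passage would therefore tell you little about PKGIα, and my likeliest reading would be two damaged monolayers. First check whether 8 μM is really the final concentration, rather than a stock or a slip for 8 nM. If it is, titrate down to roughly 10–50 nM with proportionally less reagent, add untransfected, reagent-only and cell-free coated inserts, and stain for coverage. If scrambled monolayers then match untransfected ones and pass much less albumin than cell-free inserts, an unchanged flux would suggest that this degree of knockdown doesn't alter resting permeability, leaving a role under stimulation open.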